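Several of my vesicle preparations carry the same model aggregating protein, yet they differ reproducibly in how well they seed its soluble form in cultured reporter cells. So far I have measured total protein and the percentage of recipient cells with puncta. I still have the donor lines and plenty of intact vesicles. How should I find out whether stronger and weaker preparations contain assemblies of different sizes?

Most laboratories would use SDD-AGE or a filter trap, and both can overlook small oligomers. The gel loses SDS-sensitive species and has little resolution at the low end, while the filter preferentially catches large aggregates.

Instead, fix the subunit contacts ahead of any detergent. Adjust your preparations to equal target protein in PBS and add fresh glutaraldehyde to 0.005%. Allow 15 minutes at 37°C, stop with Tris, and proceed to gradient SDS-PAGE and immunoblotting, retaining the gel's top. Compare the relative amounts of monomer, discrete oligomers, and large multimers over independent harvests. Use the vesicles themselves, since donor lysates can look identical when exported cargo differs.

You also need both vesicles and lysate from cells expressing only the soluble form. The cross-linked lysate should show no multimers, and you should lower the dose if it does. The vesicles may smear regardless, showing how much background packaging alone can create.

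Evidence that smaller assemblies seed better is slight. Count particles as well, because a stronger preparation may simply contain more vesicles.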